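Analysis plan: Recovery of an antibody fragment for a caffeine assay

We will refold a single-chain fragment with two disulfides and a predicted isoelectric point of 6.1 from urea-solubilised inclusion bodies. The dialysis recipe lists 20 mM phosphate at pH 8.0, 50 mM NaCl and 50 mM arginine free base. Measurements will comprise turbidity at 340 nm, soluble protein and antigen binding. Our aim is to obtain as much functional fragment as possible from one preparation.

The primary comparison will be between untitrated and titrated buffer. Adding the free base moves this phosphate buffer to around pH 10–10.5. Routinely restoring pH 8 could remove part of the protection against aggregation, and we would wrongly conclude that arginine was ineffective.

We will therefore add arginine at 8.71 g/L after setting the phosphate pH. One portion will receive no acid, and two will be taken to pH 9 and pH 8 with HCl. Material permitting, arginine-free carbonate at the untitrated pH will show whether alkalinity alone suffices. Results will be reported against the pH measured at dialysis temperature.

Equal aliquots, diluted stepwise to at most 0.5 mg/mL, will spend 16 hours in separate cold baths and six more in fresh buffer. Total binding activity at a common assay pH will determine the condition for the remaining material, since soluble fragment may be misfolded. Turbidity, soluble yield and non-reducing gels will be secondary outcomes.

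Support for the alkaline condition is thin, and it can damage protein. We will use fresh urea and confirm binding in storage buffer before scaling up.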